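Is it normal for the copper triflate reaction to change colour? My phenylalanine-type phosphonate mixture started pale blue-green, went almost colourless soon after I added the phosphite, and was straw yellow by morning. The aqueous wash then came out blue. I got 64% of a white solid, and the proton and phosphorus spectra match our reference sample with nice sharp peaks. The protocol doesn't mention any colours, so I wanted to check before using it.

Yes, those colours are normal, and your product sounds fine to use.

The blue-green is copper(II), which phosphite readily reduces to colourless copper(I). Straw yellow overnight usually reflects traces of organic by-products. During work-up, air reoxidises the copper and it passes into the water, so the blue wash shows it leaving your product.

A 64% yield is respectable for this reaction. The white solid and sharp, matching spectra are also reassuring, since appreciable copper(II) contamination tends to tint the material and broaden the peaks.

If a future batch looks green or gives broad signals, dissolve it in ethyl acetate and wash with dilute, neutral EDTA, then brine. This one needs no extra treatment, though I'd add the colours to the protocol for the next person.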